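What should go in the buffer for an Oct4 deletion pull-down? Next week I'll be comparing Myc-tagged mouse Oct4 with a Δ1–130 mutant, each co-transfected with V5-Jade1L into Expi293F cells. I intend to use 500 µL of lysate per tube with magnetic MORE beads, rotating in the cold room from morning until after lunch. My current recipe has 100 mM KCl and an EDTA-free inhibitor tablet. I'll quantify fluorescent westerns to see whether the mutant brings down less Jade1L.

Add MG-132 at 20 µg/mL and keep the tablet. For your tubes, that means 1 µL of a 10 mg/mL DMSO stock in each 500 µL, before the beads. Treat all lysates alike, including controls, and bring any dilution or binding buffer to the same concentration.

Oct4 Δ1–130 seems to be selectively lost from Expi293F lysate over the course of a DNA-bead incubation, and MG-132 seems to prevent that. With your present recipe, the mutant could look fine in the morning's input, dwindle on the rotator, and be written up as binding poorly. The proteasome is only a possible culprit, and MG-132 also hits calpains and cathepsins, so don't swap in something more selective.

Your salt is fine, and you can use it for three washes as well. When you quantify, expect less V5 input with full-length Oct4, which lowers co-expressed Jade1L. Run Jade1L alone to measure its weak background on the beads. Then report (bound V5/input V5) minus that control's ratio, from unsaturated reactions with comparable Myc recovery.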